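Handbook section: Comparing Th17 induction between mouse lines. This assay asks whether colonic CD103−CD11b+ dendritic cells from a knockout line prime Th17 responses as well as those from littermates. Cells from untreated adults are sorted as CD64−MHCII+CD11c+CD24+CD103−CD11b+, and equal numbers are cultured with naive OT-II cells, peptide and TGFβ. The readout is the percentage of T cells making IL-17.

This colonic sort relies on CD64 to remove macrophages, yet some lack it. They induce Th17 cells poorly, so unequal contamination could mimic a priming defect.

1. Add CD14 and CD26, because roughly 30% of this gate is a CD14+ mixture of dendritic cells and macrophages.
2. Reject CD14+CD26− cells, which are the macrophages.
3. Collect CD14−CD26+ and CD14+CD26+ cells separately, because dumping CD14 would discard Th17-inducing dendritic cells.
4. Compare genotypes within each subset, so composition cannot explain differences.

Evidence comes from one laboratory, so confirm that your sorted dendritic cells phagocytose weakly.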